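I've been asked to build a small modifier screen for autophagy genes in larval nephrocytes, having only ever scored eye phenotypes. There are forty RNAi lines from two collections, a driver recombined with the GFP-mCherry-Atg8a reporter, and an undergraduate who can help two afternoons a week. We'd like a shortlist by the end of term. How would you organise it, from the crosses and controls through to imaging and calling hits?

Settle the readout first. Garland nephrocytes seem to degrade this reporter so quickly that puncta and mCherry are unreliable, and could rank your lines backwards. Measure whole-cell GFP instead, reading dimmer as more autophagy and brighter as less. This may not hold in every lab, so check it with your own controls.

I would run a two-week pilot, screen ten lines a week for four weeks, and keep the remaining time for retests. Start expanding the driver stock now, because virgins will be your bottleneck. In the pilot, compare a neutral RNAi with Tor RNAi, which should lower GFP, and Atg5 RNAi, which should raise it. Only proceed once you can distinguish them blind.

Cross about eight driver-reporter virgins to four RNAi males at 25°C, flipping every day or two to prevent crowding. Stagger crosses so that wandering larvae appear five to six days later, on your student's afternoons. Every batch needs both positive controls and a neutral RNAi matched to each collection's background, insertion site and UAS number. Use balancers you can score in larvae, such as Tb, since Cy and Sb will not help. If either collection is VDRC KK, check for the 40D insertion, which causes artefacts.

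Choose one cell type. I would take garland cells, which come out easily with the proventriculus. Pericardial cells are easier to outline, but need a fillet and their own check of the readout. Have the student collect virgins, code vials and gradually take on dissections. Take six larvae per line, fix for 20 minutes in 4% formaldehyde and image within a day. Fixation can restore some quenched GFP, so compare with live tissue in the pilot, and screen live if that separates controls better.

Use a 63x oil objective, sequential channels and constant settings that keep Tor cells above background and Atg5 cells unsaturated, taking one plane through the nuclei of five cells per larva. In Fiji, outline each cell and measure mean background-subtracted GFP. Average by larva, as that is your replicate, and divide by the control mean.

Rank lines against their same-batch control, and retest from fresh crosses anything beyond about two standard deviations. Record small or missing cells separately, since sickness can mimic a hit. Shortlist those that repeat and leave plain UAS-GFP unchanged, as protein synthesis and cell size also affect brightness. Then confirm with an independent RNAi and Ref(2)P staining, which should rise if degradation is blocked.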